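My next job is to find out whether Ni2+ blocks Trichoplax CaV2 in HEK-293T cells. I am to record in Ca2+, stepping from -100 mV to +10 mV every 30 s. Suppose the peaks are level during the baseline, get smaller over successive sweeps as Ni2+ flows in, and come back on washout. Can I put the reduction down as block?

These time courses come from pulsing one cell repeatedly, so I should ask whether pulsing alone lowers the peaks. With this channel it does in Ba2+, even at 60 s intervals. That calls for 50 ms at -200 mV before every step, which steadies the current below its usual starting size.

But I'm using Ca2+, where the current is stable, and a level baseline with recovery on washout ties the decline to Ni2+ rather than pulse count. I'll keep my ordinary steps and report the fractional reduction from baseline as block.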